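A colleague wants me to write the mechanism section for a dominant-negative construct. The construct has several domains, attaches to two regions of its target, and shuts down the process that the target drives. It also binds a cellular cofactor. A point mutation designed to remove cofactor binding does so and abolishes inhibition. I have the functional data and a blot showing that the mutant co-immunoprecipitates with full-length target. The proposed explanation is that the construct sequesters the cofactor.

The argument assumes that the mutation left target binding intact. A full-length target cannot establish this, because a single working attachment can pull it down. That attachment might even be irrelevant to inhibition. With the present data, I can say that inhibition depends on the mutated residue, and I must leave the mechanism open.

To say more, I need the following work.

1. Above all, I need to separate the attachments. I will delete each binding region from the target in turn and compare wild-type and mutant inhibitor on both deletions, with full-length target alongside. Binding that the wild type retains and the mutant loses exposes a hidden defect.

2. Those comparisons must use the inhibitor from the functional assay. The same mutation can be selective in one fragment and disruptive in another.

3. To learn whether the suspect attachment can support inhibition alone, I will disable the other one in the inhibitor. Persistent inhibition makes the disabled attachment dispensable, but it does not demonstrate sequestration while the inhibitor can still reach its target.

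4. I will assay truncations for cofactor binding, target binding and inhibition. Simple titration becomes unlikely if one inhibits without binding the cofactor while another binds it without inhibiting.

5. I will remove the suspect region from the target and look for resistance, in a matched background with measurable baseline activity. I will also test an unrelated process that shares the machinery, to detect general interference.

The cofactor gets the credit only if the target attachments each withstand the mutation. Should one be lost, my sentence will be, "The mutation removed inhibition together with cofactor binding and one target contact, and we cannot distinguish their contributions." I will also state that qualitative pull-downs from overexpressing cells do not measure affinity or prove direct contact, and I will confine each conclusion to the fragment actually tested.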